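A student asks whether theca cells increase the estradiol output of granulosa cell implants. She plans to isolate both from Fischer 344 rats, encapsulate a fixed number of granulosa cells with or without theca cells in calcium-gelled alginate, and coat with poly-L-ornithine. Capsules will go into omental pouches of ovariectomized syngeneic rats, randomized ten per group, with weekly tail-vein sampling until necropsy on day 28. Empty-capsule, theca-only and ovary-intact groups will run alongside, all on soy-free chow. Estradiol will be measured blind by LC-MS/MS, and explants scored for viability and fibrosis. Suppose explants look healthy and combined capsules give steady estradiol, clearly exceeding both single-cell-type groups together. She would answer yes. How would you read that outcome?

Let's start with how these cells divide the work. Theca cells make androgen in response to LH, and granulosa cells aromatize it in response to FSH. Ovariectomy raises both gonadotropins, and rat adrenals supply very little androgen, so we would expect granulosa cells alone to be short of substrate. We need to ask whether anything besides adding theca cells could explain the result.

The theca preparation could carry granulosa cells with it, or release androgen that the host aromatizes elsewhere. Both routes would also operate in the theca-only animals, however, and the combined capsules clearly exceed the two single-cell-type groups together. Ovarian remnants could supply estradiol, but they would be unlikely to cluster in one randomized group, and the empty capsules show us that background. Low estradiol is hard to quantify even by LC-MS/MS, but uncertainty near the assay floor would affect the fold increase more than the existence of a clear excess.

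We might also wonder whether theca cells help granulosa cells survive or multiply, since only the starting number is fixed. Healthy explants argue against gross differences in death or fibrosis, though they don't establish equal final numbers. Still, her question concerns the output of the implant, and supporting granulosa growth would be one way of raising it. Steady levels are no warning sign either, because encapsulated cells need not reproduce the follicle growth and ovulation that make an intact ovary cycle.

We can read the outcome as she does, with good confidence and no changes. Theca cells increase the estradiol output of these implants over 28 days, and the risk that contamination or host production explains the difference looks small.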